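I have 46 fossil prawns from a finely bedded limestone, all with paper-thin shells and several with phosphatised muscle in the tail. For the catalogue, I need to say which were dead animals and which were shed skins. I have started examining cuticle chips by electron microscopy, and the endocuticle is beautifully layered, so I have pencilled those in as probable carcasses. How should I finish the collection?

Change those entries to "indeterminate". Reading layered endocuticle as a carcass comes from thick-shelled lobsters, but thin-shelled prawn moults can keep even their fine inner laminae. How often is unknown. Sort by muscle instead.

1. Confirm that comparable prawns from these beds routinely preserve muscle. Otherwise its absence cannot identify a moult.
2. Search each body under visible and 365 nm ultraviolet light. Cuticle also glows, so glow alone does not identify muscle.
3. On apparently empty bodies, take emission spectra from several spots of about 1 mm² through a 410 nm long-pass filter. Divide each by its maximum and compare it with known muscle and cuticle from your limestone.
4. Look for a missing carapace with the sternum, limbs and pleon still joined. This supports moulting if the beds show quiet water and rapid covering.

Enter "carcass" wherever muscle is present. Enter "moult" for well-exposed bodies verified to lack the expected muscle, most confidently when the carapace alone is gone. Leave the others indeterminate, and record the evidence for each entry.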